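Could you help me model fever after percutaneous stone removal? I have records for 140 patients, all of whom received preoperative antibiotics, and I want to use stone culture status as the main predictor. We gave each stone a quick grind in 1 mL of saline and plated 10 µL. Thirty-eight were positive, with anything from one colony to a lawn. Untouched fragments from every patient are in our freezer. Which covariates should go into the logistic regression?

Colonized stones can yield counts so close to the detection limit that the way they are broken up decides whether they grow. Your one-colony plates sit at that limit, 100 colony-forming units per mL. Quick grinding probably leaves cells trapped and may miss around a quarter of positives, placing colonized patients in your reference group. Covariates will not repair that, so fix the predictor first.

1. Have someone unaware of the fever outcomes weigh a fragment from every patient into a reinforced tube with metal beads and 1 mL of sterile buffer.
2. Bead beat once for 15 seconds at about 8,000 rpm, which appears to free more organisms than it kills.
3. Plate 10 µL each on blood and MacConkey agar for 48–72 hours at 37°C in 5% carbon dioxide.
4. Identify all growth, and check new positives against blanks and urine cultures.
5. Fit the model with both old and new classifications, adjusting for stone size and operating time.

The expected gain rests on limited evidence, and freezing may affect recovery, so also grind matched frozen pieces to check it. Whether the extra detections predict infection is unknown, so report those patients separately too.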